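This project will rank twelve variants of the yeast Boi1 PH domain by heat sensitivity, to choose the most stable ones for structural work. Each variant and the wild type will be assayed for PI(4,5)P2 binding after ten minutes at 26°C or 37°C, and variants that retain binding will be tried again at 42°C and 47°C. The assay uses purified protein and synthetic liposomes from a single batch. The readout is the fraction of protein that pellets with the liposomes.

The analysis will use the ordinary approach of raising the temperature until binding is lost.

That approach can mislead when the readout is growth. Living yeast carrying some full-length boi1 alleles fail at 35°C and recover at 37°C, possibly because the cells respond to heat by raising PI(4,5)P2. Such screens need intermediate temperatures. Here the protein is purified and the liposomes have a fixed composition. Nothing in the tube can make more lipid or mount a heat response, so no extra 35°C condition is needed to catch cellular compensation.

At each temperature, we will subtract the fraction that pellets without liposomes, so that aggregation is not counted as binding. We will divide the corrected value by the same variant's value at 26°C and average across replicates. Variants with little binding at 26°C will be reported separately. The rest will be ranked by the lowest tested temperature at which they lose half their binding, with ties broken by the binding that remains. The highest-ranked variants will go forward to structural work.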